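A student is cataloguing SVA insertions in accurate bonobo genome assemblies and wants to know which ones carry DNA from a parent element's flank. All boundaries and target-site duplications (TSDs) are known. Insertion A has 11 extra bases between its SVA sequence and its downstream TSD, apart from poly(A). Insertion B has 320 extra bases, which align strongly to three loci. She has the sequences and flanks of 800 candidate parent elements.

**1. Is A too short to be a transduction, and how can she tell?**

No. Human SVA transductions reach down to about 9 bp and often comprise only the parent's TSD, so a 30 bp cutoff loses real events. Eleven bases cannot be placed genome-wide. She should align all of A to parents sharing its subfamily and variants, flanks included. The extra bases must match directly after a parent's tail, starting with that parent's TSD. Without such a match, A stays unresolved.

**2. Could that match be accidental?**

Yes. For N candidates and k bases, expect N/4^k chance matches, here 800/4^11, or about 0.0002. That is optimistic for A-rich sequence, and the true error rate is unknown, so she should also try unrelated bonobo SVA flanks.

**3. Should B be rejected for matching three loci?**

No, because sibling insertions can carry the same segment. She should exclude hits that end in a poly(A) tail or share a TSD pair with an SVA. If one locus remains, it is the likely origin, even if no source SVA sits upstream today.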